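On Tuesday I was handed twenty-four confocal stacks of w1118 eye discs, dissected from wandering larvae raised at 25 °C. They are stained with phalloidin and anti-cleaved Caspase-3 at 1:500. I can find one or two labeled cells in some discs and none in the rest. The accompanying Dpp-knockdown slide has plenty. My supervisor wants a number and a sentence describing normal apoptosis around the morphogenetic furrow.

It's tempting to write "negligible," but all I can defend today is "Caspase-3 labeled few cells and may underdetect apoptosis in normal discs." Doesn't the Dpp slide cover me? No, because strong labeling of induced death is compatible with poor detection of the everyday sort. Another twenty-four discs would share the same bias.

What I need is cleaved Dcp-1 on our own w1118. It may bring out apoptotic progenitors along the front of the furrow, though I mustn't expect them. The case for it is narrow, and labs differ, for no known reason, on whether normal discs label at all.

I'll run siblings side by side, one rabbit antibody per dish, with Dcp-1 at 1:200. Using phalloidin as my landmark, I'll trace the eye field anterior to the furrow on each maximum projection. My number will be positive pixels over all pixels inside that outline, with acquisition and threshold unchanged between discs.

If a band appears, I'll see whether *optix*-GAL4 knockdown of *reaper*, *hid* and *grim* erases it, then give the marker, position and index. If it doesn't, my sentence becomes "Neither marker detected much apoptosis under our conditions," which still allows for undetected death.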